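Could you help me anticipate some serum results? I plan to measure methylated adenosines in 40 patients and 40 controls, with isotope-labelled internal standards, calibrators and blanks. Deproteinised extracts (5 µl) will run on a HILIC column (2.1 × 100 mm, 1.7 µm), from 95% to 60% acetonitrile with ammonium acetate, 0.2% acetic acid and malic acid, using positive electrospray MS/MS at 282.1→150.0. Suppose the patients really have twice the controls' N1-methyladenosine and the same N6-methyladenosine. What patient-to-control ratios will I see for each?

Both compounds give a protonated molecule at m/z 282.1 and lose ribose to give methyladenine at 150.0, so your transition cannot distinguish them, and the result depends on the column doing so. If they eluted together, the rise in N1-methyladenosine would be diluted by the unchanged isomer, or would appear as a false rise in N6-methyladenosine.

For that to happen, the two would need similar retention, and their chemistry is quite different. N1-methyladenosine has a pKa above 8, so it carries a positive charge in your acidic mobile phase and is strongly held in the water-rich layer of a HILIC column. N6-methyladenosine is a much weaker base, mostly neutral and less polar. On a gradient from 95% to 60% acetonitrile, it will elute early and N1-methyladenosine considerably later. As a rough expectation, the gap will be a minute or more, against peak widths of several seconds on a 1.7 µm column. Even though N1-methyladenosine is normally the more abundant in serum, its tail falls after the smaller peak has passed. Overlap is therefore not a real concern here, and your calibrators and labelled standards will show which peak is which.

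Each peak can then be integrated separately and quantified against its own calibration curve, with the internal standards correcting for recovery and ion suppression in both groups. A doubling in concentration will be read as a doubling, with some scatter in the group means from ordinary variation among 40 people.

You should see a patient-to-control ratio of about 2 for N1-methyladenosine and about 1 for N6-methyladenosine.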